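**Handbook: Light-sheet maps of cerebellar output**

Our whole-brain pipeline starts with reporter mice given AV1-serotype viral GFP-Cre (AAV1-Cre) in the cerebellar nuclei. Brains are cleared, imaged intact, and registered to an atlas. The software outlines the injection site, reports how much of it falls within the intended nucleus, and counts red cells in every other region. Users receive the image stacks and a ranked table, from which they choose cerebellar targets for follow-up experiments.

A good containment score is not enough to release the table. Virus can infect parabrachial neurons outside the outlined site, probably by traveling along the superior cerebellar peduncle. The software then counts their targets as cerebellar. Intensity filters cannot help, because tiny amounts of Cre activate the reporter completely, and averaging preserves a leak shared by all brains.

1. **Keep injections small and dorsal.** This distances them from the peduncle, at the price of missing some outputs.

2. **Reslice the stack along the peduncle.** Review the complete ipsilateral parabrachial nucleus, including its external lateral division. Review nearby cerebellar, vestibular, and cochlear nuclei too, as each could be another source.

3. **Acquire GFP at matched settings in the parabrachial nucleus, core, and ventrolateral thalamus.** Real cerebellar input also makes parabrachial cells red, but leaves weak nuclear GFP. Brightness approaching the core suggests direct uptake. If clearing or depth distorts GFP, use conventional sections for this rough comparison.

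4. **Open the raw images of parabrachial targets.** Watch for reuniens cells and possibly suprachiasmatic cells. Inspect the ipsilateral central and basomedial amygdala by eye, since cell counters miss dense fibers.

5. **Reject brains with substantial parabrachial infection or robust output labeling.** Traces are hard to avoid, so annotate them and plot unexpected counts against them.

6. **Audit the table against conventional anatomy.** Lateral nucleus cases should chiefly label contralateral motor and intralaminar thalamus, zona incerta, superior colliculus, and red nucleus. Parabrachial targets lacking established input from your nucleus remain unresolved until confirmed separately, for instance retrogradely.

7. **Annotate stray detections.** Cortex and striatum may be two synapses away, and area postrema may pick up circulating virus.

These precautions rest on limited, qualitative evidence. There is no validated volume or pass mark to automate, and a flagged region may still receive cerebellar input.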